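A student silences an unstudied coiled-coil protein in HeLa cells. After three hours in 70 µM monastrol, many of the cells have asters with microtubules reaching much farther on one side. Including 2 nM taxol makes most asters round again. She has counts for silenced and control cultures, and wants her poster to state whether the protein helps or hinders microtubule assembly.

Question 1: What can her poster claim?

The protein influences spindle microtubule dynamics. Direction remains unknown, because losing either a helper or a brake may cause asymmetry that taxol corrects.

Question 2: What would decide it?

She should measure spindle recovery after cold treatment, starting at time zero, and add purified protein to tubulin. Slower recovery after silencing, together with more filaments in vitro, identifies a helper. The opposite pair indicates a brake.

Question 3: Is this ambiguity universal?

That is uncertain. Evidence is slight and laboratories disagree, so she should check her own system with both assays.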